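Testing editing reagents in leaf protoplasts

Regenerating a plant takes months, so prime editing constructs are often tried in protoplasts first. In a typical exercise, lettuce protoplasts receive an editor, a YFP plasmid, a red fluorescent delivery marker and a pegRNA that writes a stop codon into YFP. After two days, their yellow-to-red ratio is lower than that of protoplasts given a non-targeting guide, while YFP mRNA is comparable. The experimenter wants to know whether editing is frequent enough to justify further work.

Dimming alone cannot answer this question. In mammalian cells, a Cas9 nickase aimed at a reporter can modestly reduce its protein without rewriting any copies. Transcript abundance need not change, so normal mRNA offers no reassurance. Counting all the dimming as editing therefore tends to flatter the construct. The mechanism is unknown and the evidence is narrow, which means the effect must be measured afresh in protoplasts.

Prepare three matched samples. Two repeat the original treatments. The third receives the same pegRNA, plus any additional nicking guide, with an H840A nickase that has no reverse transcriptase. This enzyme reaches and nicks the target but cannot write the stop codon. At about 48 hours, read fluorescence and extract DNA.

Deep-sequence the target region. The efficiency is the share of aligned reads containing precisely the planned change, with indels listed apart.

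To interpret the fluorescence, divide the nickase sample's ratio by the non-targeting sample's ratio and subtract the result from one. This is the loss caused by targeting alone. It may not explain every discrepancy, so base the decision to proceed on the sequenced efficiency.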